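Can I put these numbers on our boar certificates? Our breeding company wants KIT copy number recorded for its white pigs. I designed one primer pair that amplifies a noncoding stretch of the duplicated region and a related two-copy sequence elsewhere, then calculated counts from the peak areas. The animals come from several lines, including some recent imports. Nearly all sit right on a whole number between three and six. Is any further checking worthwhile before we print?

Most people would first rerun the plate, perhaps with fresh DNA. That catches handling errors, but the same primers will miss the same copies. If one repeat carries a variant that prevents priming, a five-copy boar gives a beautiful four from every extraction.

Spend the effort on two more ratio assays, preferably within KIT itself, with non-overlapping primer sites and different reference loci. Include your cleanest animals and every line, since a variant may be common in one and absent from another. I can't tell you how often your primers fail, so you need to measure that.

Subtract the calls animal by animal, keeping the sign. If some boars are consistently one lower in just one assay, don't average. Amplify from outside that assay's primer sites, clone and sequence. Expect the variant in about one clone in five for a five-copy animal, and check that it fails under your PCR conditions while normal clones amplify.

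Where the assays agree, print the number. If certificates must go out first, write "4 copies detected by a single assay; 5 not excluded."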